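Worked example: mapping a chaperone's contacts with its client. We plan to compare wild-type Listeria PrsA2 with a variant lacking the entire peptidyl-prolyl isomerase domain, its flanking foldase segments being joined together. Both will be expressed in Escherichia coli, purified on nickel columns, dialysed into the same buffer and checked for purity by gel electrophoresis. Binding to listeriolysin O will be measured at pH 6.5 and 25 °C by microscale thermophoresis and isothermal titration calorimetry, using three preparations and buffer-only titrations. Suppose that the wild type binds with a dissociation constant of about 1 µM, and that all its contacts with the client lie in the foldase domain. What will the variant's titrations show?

PrsA2's foldase domain is built from its N- and C-terminal segments, with the isomerase domain inserted between them as a separate module. Could removing that module misfold the rest and weaken binding for an unrelated reason? A purity gel would not reveal this, but the deletion would have to disrupt the foldase core. The isomerase domain projects from that core, and its two connections lie close together, so joining the flanking segments should preserve the fold. The foldase also carries the dimerisation contacts. General structural damage is therefore unlikely here.

Since every client contact lies in the retained domain, the binding surface and binding free energy should be largely unchanged. Thermophoresis amplitudes may differ because the variant is smaller, but affinity comes from the concentration dependence of the signal.

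The variant should give a saturable thermophoresis curve and calorimetric heats that diminish towards the buffer-only level, with stoichiometry similar to the wild type and a dissociation constant of about 1 µM, showing that the isomerase domain is dispensable for binding under these conditions.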